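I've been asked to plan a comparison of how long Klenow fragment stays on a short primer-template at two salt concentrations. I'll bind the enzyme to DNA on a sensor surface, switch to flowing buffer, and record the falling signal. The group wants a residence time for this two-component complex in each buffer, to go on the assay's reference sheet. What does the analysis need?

I should start with what the numbers will be used to say. A polymerase's lifetime on its own becomes a poor guide when someone carries it over to a complete replication fork and predicts how readily another polymerase will take over. With a helicase present, residence can be far longer.

My reference sheet makes no such leap. It describes Klenow fragment leaving this DNA into buffer, which is exactly what the instrument will record. Neither the experiment nor the claim involves a helicase or a rival enzyme, so the standard dissociation fit answers the question.

I'll subtract the reference channel and buffer blank as usual, and set time zero at the switch to buffer. Then I'll fit each decay to R(t) = A exp(−kt) + B, where A is the amplitude, k is the dissociation rate and B is the final signal. Residence time is 1/k.

I'll hold temperature, flow and DNA loading constant between buffers, and enter both residence times on the sheet with their replicate spread and salt concentrations.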